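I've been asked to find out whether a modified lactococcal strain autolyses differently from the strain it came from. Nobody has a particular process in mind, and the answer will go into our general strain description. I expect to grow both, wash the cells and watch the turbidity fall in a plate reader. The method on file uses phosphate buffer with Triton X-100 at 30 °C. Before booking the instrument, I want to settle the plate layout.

I should test with and without detergent at both 30 and 37 °C, and treat detergent-free buffer at 37 °C as a main comparison. Some closely related lactococci separate there while looking identical in Triton and hardly lysing in plain buffer at 30 °C. I don't know whether my pair is like that, but the method on file couldn't tell me.

That means two plates, one per temperature. Each gets washed, exponential-phase cells from at least three independent cultures per strain, at an OD600 of 0.7 in 50 mM potassium phosphate, pH 7.0, with or without 0.05% Triton. I'll read every quarter of an hour, subtract blanks, and express the drop as a percentage of the starting value.

A gap counts if it stands out from culture-to-culture variation. If it appears only without detergent, I'll keep that condition, and if it survives Triton, our usual assay will do. Nearly flat curves call for a longer run. If I can book only one condition, I'll choose plain buffer at 37 °C.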